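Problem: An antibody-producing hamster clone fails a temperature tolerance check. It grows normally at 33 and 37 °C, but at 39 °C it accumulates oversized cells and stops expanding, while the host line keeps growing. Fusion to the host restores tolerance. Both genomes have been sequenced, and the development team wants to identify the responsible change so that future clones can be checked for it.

Likely causes: Either heat disables an altered protein, or the clone has lost a protein that only warm cells require. A search restricted to missense changes in essential genes misses the latter, because it removes null alleles and relies on fitness measured at 37 °C.

Action: Hold cultures at 33 and 39 °C for a day, then stain DNA, tubulin and actin to see what fails. List homozygous or hemizygous changes absent from the host. Above all, retain nonsense, frameshift and canonical splice variants along with missense changes and in-frame indels, and do not penalize dispensable genes. Shorten the list by function. Binucleate cells, for example, point toward cytokinesis and related processes. Test good matches for each cause by expressing their cDNAs.

Verification: Wild-type cDNA should restore growth and shape, whereas the mutant version should not. Blot for the protein at 33 °C. Make a host knockout at 33 °C and compare it at all three temperatures. Heat sensitivity that re-expression reverses shows that the need for the gene depends on temperature.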